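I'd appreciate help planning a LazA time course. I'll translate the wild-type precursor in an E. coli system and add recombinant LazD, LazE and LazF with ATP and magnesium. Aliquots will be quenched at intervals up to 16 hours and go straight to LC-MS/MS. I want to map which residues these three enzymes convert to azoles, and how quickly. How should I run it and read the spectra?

Your samples go from LazDEF directly to the spectrometer, without ever meeting LazB or LazC. Order of addition becomes a problem when azole-bearing LazA is subsequently dehydrated and cyclized, because the macrocycle then ends up one dehydration above or below lactazole A. You aren't making a macrocycle, and LazF cannot generate dehydroalanines without LazB. Adding the remaining enzymes would only complicate your map.

Run an ordinary time course at 25 °C, with a no-enzyme sample to establish the starting mass. Quench every aliquot in the same way. Extract ion chromatograms for the precursor and each expected intermediate, allowing a loss of 18.01 Da per azoline and 20.03 Da per azole, divided by the charge. Use the fragment ions to assign those losses to residues.

Plot each species against time, treating peak areas as approximate abundances because intermediates can ionize differently. Describe the result as the activity of LazDEF on LazA, and carry on with your three-enzyme design.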